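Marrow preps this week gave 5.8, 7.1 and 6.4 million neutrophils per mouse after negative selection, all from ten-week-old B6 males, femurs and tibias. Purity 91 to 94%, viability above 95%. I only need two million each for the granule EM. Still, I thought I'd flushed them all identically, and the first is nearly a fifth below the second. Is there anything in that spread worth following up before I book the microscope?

No, that spread is ordinary, so go ahead and book the microscope. Your preps average 6.4 million with a CV of about 10%, which mouse-to-mouse differences and counting error easily explain, even with identical flushing. Purity and viability are both good, and your smallest prep gives you nearly three times what you need.

On the day, have the fixative ready before you finish the selection, pipette gently and fix promptly, since neutrophils left waiting can activate and lose granules. If the spare cells aren't spoken for, fix a second pellet from each mouse as insurance against losing one during embedding.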